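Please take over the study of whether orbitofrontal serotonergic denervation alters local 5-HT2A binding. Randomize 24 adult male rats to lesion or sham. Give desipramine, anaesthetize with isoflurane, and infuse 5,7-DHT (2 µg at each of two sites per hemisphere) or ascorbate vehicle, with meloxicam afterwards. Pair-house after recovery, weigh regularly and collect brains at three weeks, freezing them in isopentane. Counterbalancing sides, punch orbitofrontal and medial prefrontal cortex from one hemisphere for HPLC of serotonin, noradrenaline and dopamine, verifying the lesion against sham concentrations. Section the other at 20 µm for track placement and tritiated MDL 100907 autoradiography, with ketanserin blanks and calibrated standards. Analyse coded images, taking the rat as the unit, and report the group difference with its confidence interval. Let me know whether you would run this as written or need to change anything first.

Selectivity is the first question with 5,7-DHT, because the toxin can enter noradrenergic as well as serotonergic terminals. Desipramine given beforehand blocks the noradrenergic route. It does not protect dopamine terminals, but these are less vulnerable, and HPLC of all three amines would expose appreciable collateral damage. The medial prefrontal punch likewise tests for spread of toxin or injury to passing fibres. Ascorbate limits oxidation of the toxin, while vehicle infusions match the mechanical injury.

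Verifying the lesion in one hemisphere and measuring binding in the other could mislead if an infusion failed on one side. However, both sides receive the same treatment, their allocation is counterbalanced, and tracks are checked in the sectioned tissue. An occasional weak infusion would tend to dilute a difference rather than create one. Three weeks allows terminals to degenerate and receptors to adapt, and any substantial reinnervation would appear as recovered serotonin. Isoflurane, meloxicam and a single desipramine dose are shared by both groups and will have cleared long before collection.

The binding assay could be biased if endogenous serotonin competed with the tracer more strongly in shams. MDL 100907 is a high-affinity antagonist that is fairly insensitive to such competition, and ordinary preincubation washes out residual transmitter. Ketanserin has other targets, but a blank only reveals displacement of the tracer, which is itself highly selective for 5-HT2A. Tritium is quenched differently by grey and white matter, yet losing sparse serotonergic axons should barely alter cortical composition. Because the receptors lie mainly on cortical neurons, their binding will not simply disappear with the terminals.

The study can be run as written, with fairly high confidence that the main risks are either controlled or would show in the planned measurements. Binding may change little despite marked depletion, and that would still be informative, with the confidence interval showing how large an effect at three weeks remains compatible with the data.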